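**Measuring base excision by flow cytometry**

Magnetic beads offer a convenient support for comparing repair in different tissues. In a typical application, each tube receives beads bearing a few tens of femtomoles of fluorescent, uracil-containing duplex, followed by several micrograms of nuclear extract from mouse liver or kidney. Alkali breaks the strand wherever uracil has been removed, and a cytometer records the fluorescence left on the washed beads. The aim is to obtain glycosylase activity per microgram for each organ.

The reaction buffer should contain nonspecific competitor DNA from the outset. Otherwise the beads carry nearly the only DNA in the tube, and the extract's many DNA-binding proteins can crowd onto it. Adding extract to strengthen a feeble response may then reduce cleavage further, although pure enzyme works normally.

Begin with herring sperm DNA at 1 µg/ml and titrate around that value at the largest protein load. Adopt the lowest concentration that maximizes cleavage without altering the purified standards, and use it in all tubes. Convert fluorescence to activity through the standard curve, then compare organs over a dilution range in which activity is proportional to protein.

To check access, expose beads to extract and then to excess purified glycosylase before the alkali step. They should lose as much fluorescence as beads treated with that enzyme alone.

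In microwells lacking competitor, inhibition sets in at around half a microgram of extract. That figure is only a guide for beads, and covering of the substrate is an inferred explanation, since the proteins responsible have not been identified.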